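Antibodies against one sugar patch on HIV often stay in plasma when the lone envelope subunit gp120 is used to fish them out, possibly because they prefer the assembled envelope. They are then undercounted. Similarly, a protein fragment purified in denaturant can lose much of the grip of its weaker binding motif, perhaps because local structure never recovers. Both stand-ins retain the obvious binding part, yet understate what the original does.

**Exercise.**

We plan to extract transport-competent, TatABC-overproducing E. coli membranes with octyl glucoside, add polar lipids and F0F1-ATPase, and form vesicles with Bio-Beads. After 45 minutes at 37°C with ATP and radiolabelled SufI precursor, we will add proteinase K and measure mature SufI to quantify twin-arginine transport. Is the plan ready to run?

**Solution.** The membrane is dismantled and rebuilt, and whatever supported an interaction may not survive that journey. TatABC, like gp120, is only part of the working assembly. Here the casualty is the glycolipid MPIase, so expect essentially no transport, however active the starting membranes. Unlike the denatured fragment, this preparation needs an ingredient returned, and the detergent can stay in the protocol.

Make two changes. First, fuse the vesicles 4:1, by phospholipid, with liposomes containing 25% each of MPIase and dioleoylglycerol, using three rounds of freezing, thawing and sonication. This leaves about 5% of each. Keep a control with dioleoylglycerol alone. Second, count protected precursor as well as mature SufI, because transported protein may keep its signal peptide.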